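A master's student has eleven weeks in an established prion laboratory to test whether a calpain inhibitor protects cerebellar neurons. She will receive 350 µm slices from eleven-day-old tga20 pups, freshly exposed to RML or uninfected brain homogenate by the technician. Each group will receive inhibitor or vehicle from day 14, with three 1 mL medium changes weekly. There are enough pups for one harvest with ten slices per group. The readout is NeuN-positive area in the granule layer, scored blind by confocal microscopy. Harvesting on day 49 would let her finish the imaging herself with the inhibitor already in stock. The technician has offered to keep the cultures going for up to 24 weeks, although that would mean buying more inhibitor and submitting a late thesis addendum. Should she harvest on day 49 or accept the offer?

The main concern with a single early harvest is that infected, vehicle-treated slices might not yet have lost neurons, leaving nothing for the inhibitor to protect. Prion disease takes many months in ordinary mice, which makes the longer culture tempting. However, tga20 animals overexpress PrP severalfold, and prions amplify quickly in their cerebellar slices. With RML, substantial granule cell loss typically develops by about six to seven weeks. Day 49 therefore falls where a difference between infected and uninfected slices should be measurable.

The dosing also fits. Starting on day 14 allows the slices to recover and infection to establish, while preceding the expected neuronal loss. Five weeks of treatment, renewed three times weekly, covers the period of interest. Drug toxicity or a general improvement in slice survival could mislead, but the uninfected inhibitor and vehicle groups will reveal either. NeuN-positive area in the granule layer, scored blind, is a suitable measure for this densely packed population. Ten slices per group could miss a subtle benefit, but waiting adds no slices, and splitting them between dates would weaken both comparisons.

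A later harvest might enlarge the lesion, but that would not necessarily make protection easier to see. If the inhibitor delays death without stopping prion replication, treated and untreated slices could eventually converge on severe loss. Months of additional culture also increase the risks of contamination and deterioration in the controls. Since there is only one harvest, accepting the offer would give up the well-placed time point to ask about the durability of an effect that she has not yet demonstrated, at extra cost and after her project ends.

She should harvest on day 49 as planned, leaving four of her eleven weeks for staining, imaging and analysis. Confidence is high that this is the better time point, whether or not the inhibitor proves protective.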